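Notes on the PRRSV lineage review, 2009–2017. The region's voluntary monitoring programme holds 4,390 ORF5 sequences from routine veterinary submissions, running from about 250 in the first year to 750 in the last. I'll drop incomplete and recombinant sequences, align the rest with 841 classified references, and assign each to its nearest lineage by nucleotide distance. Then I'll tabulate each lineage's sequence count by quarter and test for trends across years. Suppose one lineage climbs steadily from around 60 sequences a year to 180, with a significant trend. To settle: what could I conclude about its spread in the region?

The obvious reading is that the lineage is spreading, since its count has tripled and the trend is significant.

However, the whole collection also tripled. The lineage made up 60 of 250 sequences at the start and 180 of 750 at the end, which is 24% both times. A lineage that stayed equally common would give exactly this rise if veterinarians simply sent in three times as many samples. The trend test shows that the count grew by more than chance would explain, but it cannot say why.

Submissions could have risen because there was more PRRSV. They could equally have risen because more farms joined, sequencing became cheaper, or herds were resampled more often. A voluntary programme has no fixed sampling effort, so the sequences alone cannot separate these explanations. Even if infections did increase, this lineage only kept pace with the rest.

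I'll therefore analyse each lineage as a share of all sequences in each quarter, using a binomial model or a count model with the log of total sequences as an offset. That will also reveal any rise and fall in the middle years that the endpoints hide. Where farm identifiers exist, I'll collapse repeat submissions from the same outbreak and repeat the analysis on farms that took part throughout. Measuring actual spread would require something like newly affected herds per herd monitored, with reasonably consistent testing, and locations to show whether the lineage reached new areas.

The supportable conclusion is that this lineage accounted for about a quarter of submitted sequences in both 2009 and 2017. Its rising count matches the growth in submissions and does not establish that it became more widespread in the region.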